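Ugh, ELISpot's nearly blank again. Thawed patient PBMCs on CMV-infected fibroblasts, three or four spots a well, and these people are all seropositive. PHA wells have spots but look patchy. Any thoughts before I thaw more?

Hold off on the patient vials. PHA wells should be nearly confluent, so patchy ones make me suspect dying or clumped PBMCs first. Thaw into warm medium with DNase or Benzonase, rest overnight, strain and recount. Aim for over 80% viability and plate 200,000 to 300,000 live cells per well.

Even healthy PBMCs may barely see these targets, because CMV downregulates class I and the fibroblasts must share the restricting HLA allele. Check the typing, then try IFN-gamma pretreatment before infection (100 U/mL for 48 hours, washed off thoroughly) or a virus lacking US2 through US11. Fibroblasts can also carpet the membrane and block capture, so keep to 10,000 to 20,000 per well.

Run one plate with a healthy, seropositive, HLA-matched donor. Test PBMCs with medium, PHA and pp65/IE1 peptide pools, then with mock and infected fibroblasts, each with and without a peptide pulse. Include PHA plus fibroblasts, and confirm infection by IE staining.

Poor PHA alone implicates the thaw or the plate, so check membrane wetting and coating if viability is good. PHA that fails only with fibroblasts suggests crowding. Good responses to pulsed fibroblasts but not unpulsed infected ones point to evasion.

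If you only need to measure the patients' CMV responses, drop the fibroblasts and use the pools at 1 µg/mL per peptide.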